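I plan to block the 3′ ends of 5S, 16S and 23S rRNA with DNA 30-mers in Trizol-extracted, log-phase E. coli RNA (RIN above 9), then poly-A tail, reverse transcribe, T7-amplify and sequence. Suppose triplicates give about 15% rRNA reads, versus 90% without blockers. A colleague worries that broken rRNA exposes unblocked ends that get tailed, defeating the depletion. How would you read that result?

Let's turn the percentages into ratios. Without blockers, we have 9 rRNA reads for every other read. With them, we have 15 to 85, or about 0.18. That is roughly a fiftyfold reduction, so if capture of other RNA is unchanged, about 2% of the original rRNA signal survives.

Now we can count ends, since those are what the polymerase tails. Every 100 ng of total RNA holds roughly 85 ng of rRNA, or about 0.06 pmol of each species and 0.2 pmol of mature ends altogether. Even 1 µM blocker in a few microlitres supplies several picomoles, so at ordinary concentrations we won't run out. A matched 30-mer also stays bound comfortably through a short tailing reaction at 37 °C.

Your colleague's mechanism is real, because each break can create an end that the blockers don't cover. But how many would it take? If every rRNA molecule had one tailable break, we would have as many exposed ends as in the unblocked sample, and the rRNA share would return towards 90%. Even one break per ten molecules would give roughly 50%. Our 15% corresponds to only about two effective unblocked ends per hundred molecules, assuming similar read yields per end. That fits RNA with a RIN above 9, particularly since many breaks leave 3′ phosphates that poly-A polymerase cannot extend. Any escape through breakage is already included in the 15% we measured.

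We should read this as successful depletion, with non-rRNA reads rising from 10% to 85%, an 8.5-fold gain at the same depth. Fragments may account for some of the remainder, along with precursors and incomplete blocking, and mapping the residual reads along the rRNA would help distinguish them. They have not defeated the method, and we have no reason to change it for RNA of this quality.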